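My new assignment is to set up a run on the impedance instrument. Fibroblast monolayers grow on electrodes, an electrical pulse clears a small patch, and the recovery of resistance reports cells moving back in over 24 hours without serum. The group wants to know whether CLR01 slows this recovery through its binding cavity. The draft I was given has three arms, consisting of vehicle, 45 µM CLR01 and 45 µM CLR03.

Resistance will recover only if healthy, attached cells cover the electrode, so a sick monolayer could look just like one with inhibited migration. That matters most for my control arm. CLR03 can compromise serum-starved foreskin fibroblasts beyond about 17 µM, whereas I expect them to cope with 45 µM CLR01. If both traces lagged, I might dismiss a real cavity effect as nonspecific.

That limit comes from a small amount of MTT evidence, so I need my own. I will expose unwounded monolayers to each compound at 8, 16, 24, 32 and 45 µM, copying the run's density, medium and duration. Each compound's ceiling will be the highest dose that keeps both MTT and nuclear counts at 90% of vehicle or better.

The specificity arms will use equal doses under both ceilings, provisionally 8 and 16 µM. I will still run 45 µM CLR01 against vehicle with a viability check, but without a healthy matched control it cannot establish cavity dependence. If CLR03 lowers both cell number and resistance, I will reduce its dose. Rescaling by cell number would not help, since stressed cells may crawl differently.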